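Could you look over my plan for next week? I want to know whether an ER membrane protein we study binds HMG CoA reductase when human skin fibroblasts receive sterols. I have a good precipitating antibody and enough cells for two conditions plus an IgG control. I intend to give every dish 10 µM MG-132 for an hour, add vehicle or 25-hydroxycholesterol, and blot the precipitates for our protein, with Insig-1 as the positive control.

Leave MG-132 out of both conditions, and preserve reductase by harvesting early. The drug can increase recovered reductase and Insig-1 while reducing bound UBIAD1, a real partner. Your control could therefore look excellent while your candidate is missed.

1. Deplete sterols for 16 hours in medium containing 10% lipoprotein-poor serum, 10 µM compactin and 50 µM mevalonate.
2. Add vehicle or 1 µg/ml 25-hydroxycholesterol in that medium for 45 minutes at 37°C. Avoid geranylgeraniol and extra mevalonate, because plentiful isoprenoids send UBIAD1 to the Golgi.
3. Lyse cold in 1% digitonin with protease inhibitors and immunoprecipitate, using sterol-treated lysate for the IgG control.
4. Divide each background-subtracted partner signal by precipitated reductase signal. Confirm that sterol raises both Insig-1 and UBIAD1.

If reductase is faint, grow more cells. When you can afford four conditions, add vehicle and sterol arms with MG-132, since some partners benefit from it. The evidence for interference is limited to one partner, and this comparison will show whether yours is affected.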